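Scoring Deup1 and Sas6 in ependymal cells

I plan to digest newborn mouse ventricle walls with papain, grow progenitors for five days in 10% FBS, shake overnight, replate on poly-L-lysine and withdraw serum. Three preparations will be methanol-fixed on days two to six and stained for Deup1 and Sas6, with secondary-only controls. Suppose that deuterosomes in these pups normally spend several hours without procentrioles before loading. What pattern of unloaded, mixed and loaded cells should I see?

Ependymal progenitors begin differentiating at different times after serum withdrawal, so each coverslip is a snapshot of many stages. Could daily fixation miss a state lasting only hours? That would require the cells to pass through it almost in unison. Here entry is spread over days, so some should be caught in it at each early fixation.

You should therefore see a reproducible minority of unloaded cells, with Deup1 foci but no associated Sas6. Mixed cells will have both bare and Sas6-decorated deuterosomes, and loaded cells will have Sas6 on essentially all of them. Unloaded cells should be relatively most common around days two to three, with loaded cells and then mature multiciliated cells taking over later. Mature cells lose both markers and should not be scored as unloaded.

The proportions roughly follow the time spent in each state. As an illustration, a four-hour wait within a 24-hour deuterosome phase would leave roughly one in six Deup1-positive cells wholly unloaded while entry is steady. Mixed cells will be common if deuterosomes appear successively and each waits its turn, and scarce if a cell loads them together.

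Score complete z-stacks from a hundred or more Deup1-positive cells per preparation, using loaded neighbours to confirm that Sas6 staining worked. A lag of several hours should appear as a clear early Deup1-positive, Sas6-negative population in all three preparations.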